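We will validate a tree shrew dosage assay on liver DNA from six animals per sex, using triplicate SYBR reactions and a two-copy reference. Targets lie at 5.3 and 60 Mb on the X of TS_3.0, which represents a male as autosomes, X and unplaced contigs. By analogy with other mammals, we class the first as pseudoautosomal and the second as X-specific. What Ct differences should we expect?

Both classes are inferred from position, in an assembly that gives one of its donor's chromosomes no entry. Such sequence can end up embedded elsewhere, under its host's name. Your classes predict no sex difference at the first target and a one-cycle female lead at the second. But the first lies in a block, about 4.54–6.14 Mb, with male-only coverage. Unless the primers also recognise an X copy, expect no specific female product, which could be misread as assay failure.

Please allow for megabases of Y being labelled X or autosomal. Classify each target by local female:male read depth after autosomal normalisation: two means X-specific, one is consistent with pseudoautosomal, and below about 0.3 suggests Y. Since true Y can miss that threshold, test both targets by PCR in both sexes. A single-copy Y target should amplify only in males, about one cycle after your reference.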